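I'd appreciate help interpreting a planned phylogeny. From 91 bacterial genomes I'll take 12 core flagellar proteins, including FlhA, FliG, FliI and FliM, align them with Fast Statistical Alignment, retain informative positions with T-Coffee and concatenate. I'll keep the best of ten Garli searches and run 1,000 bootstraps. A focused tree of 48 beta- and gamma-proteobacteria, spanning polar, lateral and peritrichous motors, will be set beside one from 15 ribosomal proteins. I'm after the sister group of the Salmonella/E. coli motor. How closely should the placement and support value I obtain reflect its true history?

The placement should be a good guide to the motor's true history among the genomes you sample, and strong bootstrap support would justify confidence in that sister group. The percentage measures how consistently your alignment supports the branch, so it is not literally the probability that the branch is correct.

Twelve core flagellar proteins should leave roughly a few thousand aligned positions, which is usually ample at this depth. Their products work together and their genes tend to be inherited or transferred in clusters, making concatenation reasonable. Ten Garli searches should be adequate for a tree of this size, and 1,000 bootstraps leave a sampling error of only about one percentage point on a support value near 90%.

Could unusually fast evolution of FliG and FliM in lateral motors distort the placement? Each is about 330 residues long, so together they make up roughly a sixth of the concatenation, about as much as FlhA alone. Faster change would mainly lengthen the lateral branches, which likelihood methods accommodate. To move the Salmonella/E. coli motor, those two proteins would need to accumulate enough convergent changes favouring one particular wrong grouping to outweigh the other ten, including the long, conserved FlhA and FliI. Acceleration alone mostly adds noise, and trimming removes the least reliably aligned regions. I would keep both proteins.

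Read the sister group from the focused flagellar tree, using the broader tree to orient it. Support of about 95% or more is strong, while values below roughly 70% leave the branch unresolved. The ribosomal tree supplies the organisms' history for comparison. If the enteric motor groups firmly within betaproteobacterial motors while the ribosomal proteins place Salmonella and E. coli among gammaproteobacteria, horizontal acquisition of the flagellar system is the natural interpretation.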